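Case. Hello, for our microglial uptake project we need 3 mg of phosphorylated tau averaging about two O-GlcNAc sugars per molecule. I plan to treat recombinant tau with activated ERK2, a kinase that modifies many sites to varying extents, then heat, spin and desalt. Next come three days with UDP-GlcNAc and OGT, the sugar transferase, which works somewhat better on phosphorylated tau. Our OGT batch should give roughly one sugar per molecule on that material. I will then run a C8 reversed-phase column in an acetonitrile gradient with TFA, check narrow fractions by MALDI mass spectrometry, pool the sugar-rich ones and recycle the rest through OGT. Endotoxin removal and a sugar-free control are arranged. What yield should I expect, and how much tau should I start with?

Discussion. At one sugar per molecule, roughly independent additions give 37% unmodified tau, 37% with one sugar and 26% with two or more. The last group averages about 2.4, so perfect sorting would suggest starting with a little over 10 mg before losses. That estimate requires both separating the sugar-rich molecules and recognizing them.

A GlcNAc shifts the retention of a 46 kDa protein only slightly. On otherwise uniform tau, narrow cuts could exploit that shift. After ERK2, however, there are many phosphate numbers and arrangements, each with its own retention, and their spread is likely to swamp it. MALDI suffers from the same mixture. A sugar adds 203 Da and a phosphate 80 Da, so a spread of three phosphates either way covers nearly 500 Da, and five phosphates mimic two sugars. A heavier fraction could simply be more phosphorylated. The proposed order might therefore yield almost no verifiable enriched material, at any scale.

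Recycling does not repair a failed separation. Longer OGT treatment is also doubtful, because inhibitory UDP accumulates, the enzyme ages and the best sites fill. Acid damage is a lesser concern, since both modifications normally survive TFA chromatography.

Adding sugar first removes the phosphate mixture from the sorting step, at the cost of somewhat poorer transfer. Assuming 0.7 sugars per molecule, about 16% carries two or more, and an ideal pool averaging two contains about 20%. Overlap and handling might halve that to 10% per pass. Three passes with recycling could collect about 20%, and 60% recovery through phosphorylation and endotoxin removal leaves about 12%. The sugars could alter ERK2 labeling at nearby sites, so phosphate loading needs comparing with the sugar-free control.

The case for reversing the order is strong, but the yield could be off twofold, so take 2 mg through first to confirm enrichment. Budget about 30 mg of tau for an overall yield near 10%. Treat with OGT, enrich on C8 with MALDI and recycling, and only then phosphorylate the pool with ERK2, heat, spin and desalt.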